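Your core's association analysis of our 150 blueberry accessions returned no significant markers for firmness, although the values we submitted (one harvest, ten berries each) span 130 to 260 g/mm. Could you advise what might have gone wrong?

Most likely nothing failed, and the study was simply underpowered. Blueberry firmness is largely controlled by many small-effect loci, while 150 accessions will reliably reveal only those explaining roughly 15 to 20% of the variation. A wide range doesn't imply a major gene.

The next suspect is the phenotype, because one harvest confounds genetics with ripeness, berry size, weather and fruit temperature. After that come analysis issues: correcting for population structure can remove real signal if firmness follows ancestry, and sparse markers or diploid calls on tetraploids can miss loci.

To separate these, ask us for the QQ plot, marker count, dosage model and a principal component plot coloured by firmness. A QQ plot along the diagonal fits low power, while one sagging below suggests overcorrection and warrants a kinship-only rerun. Diploid calls should be redone with tetraploid dosage. Please also send individual berry readings, sizes and picking dates, so we can check for size and date effects.

Next season, measure 20 to 30 berries at each of two picks, at matched ripeness and temperature, and ideally repeat for a second year. Adding accessions will help most once rankings prove repeatable. If there are still no peaks, the same data can test published regions or train genomic prediction, which suits this trait better.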